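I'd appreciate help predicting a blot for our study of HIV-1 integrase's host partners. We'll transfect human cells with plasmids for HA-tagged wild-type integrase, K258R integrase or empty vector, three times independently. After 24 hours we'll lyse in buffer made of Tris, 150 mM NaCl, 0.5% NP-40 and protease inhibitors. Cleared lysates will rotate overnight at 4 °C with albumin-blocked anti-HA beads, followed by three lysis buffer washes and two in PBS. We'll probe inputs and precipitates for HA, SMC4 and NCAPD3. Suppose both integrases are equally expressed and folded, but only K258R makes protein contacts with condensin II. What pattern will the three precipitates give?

An SMC4 or NCAPD3 band reports that the protein stayed on the beads, whether through protein contacts, a nucleic acid bridge or nonspecific sticking. The useful question is therefore what wild-type integrase would recover without any protein contact.

Bridging deserves consideration because integrase and condensin II both bind DNA, no nuclease is included, and empty vector cannot control for it. To erase the contrast, however, soluble nucleic acid would have to carry about as much condensin onto the beads as the real interaction does. Mild NP-40 lysis at 150 mM NaCl, without sonication, leaves most chromatin in large material that is removed during clearing. Residual DNA fragments and RNA could give a faint wild-type band, but are unlikely to match a protein interaction stable enough for co-precipitation.

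Overnight incubation can also promote sticking to beads. Albumin blocking and five washes should keep this low, and the empty-vector lane will reveal it. The washes are mild enough to preserve a reasonably stable complex.

The likeliest pattern is HA together with both SMC4 and NCAPD3 in the K258R precipitate, a comparable HA band with little or no condensin in the wild-type precipitate, and no integrase and at most background condensin with empty vector. All three inputs should contain similar SMC4 and NCAPD3, with HA in the two integrase inputs only. Persistence of the K258R bands after Benzonase treatment with magnesium would support a protein-mediated association, although it would not establish direct binding.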